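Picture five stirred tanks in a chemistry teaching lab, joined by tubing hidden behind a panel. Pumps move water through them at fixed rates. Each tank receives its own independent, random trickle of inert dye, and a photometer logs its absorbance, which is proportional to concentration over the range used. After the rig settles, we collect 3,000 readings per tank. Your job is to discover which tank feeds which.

Can we use partial directed coherence, or PDC? Recall when it misleads. A few nonlinear couplings can produce false connections across a whole network, and phase-shuffled surrogates won't remove them. Reports on this are mixed, but where it is possible, we cross-check with partial mutual information on mixed embedding, bearing in mind that measure's weakness with frequency-specific coupling.

Now look at our rig. Dye transfer equals a fixed flow times a concentration. Nothing reacts, and the detector responds proportionally. The couplings are linear and the inputs are random, so PDC is a good choice and we need no nonlinear second opinion.

Go ahead and fit a multivariate autoregressive model, letting the Bayesian information criterion set the order. From its matrices A_m and the sampling rate fs, build A(f) = I − Σ_m A_m exp(−2πifm/fs). The influence of tank j on tank i is |A_ij(f)|²/Σ_k|A_kj(f)|². Keep the links that are significant against 100 or more phase-randomised surrogates, and draw your plumbing diagram. Then take off the panel and check it.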